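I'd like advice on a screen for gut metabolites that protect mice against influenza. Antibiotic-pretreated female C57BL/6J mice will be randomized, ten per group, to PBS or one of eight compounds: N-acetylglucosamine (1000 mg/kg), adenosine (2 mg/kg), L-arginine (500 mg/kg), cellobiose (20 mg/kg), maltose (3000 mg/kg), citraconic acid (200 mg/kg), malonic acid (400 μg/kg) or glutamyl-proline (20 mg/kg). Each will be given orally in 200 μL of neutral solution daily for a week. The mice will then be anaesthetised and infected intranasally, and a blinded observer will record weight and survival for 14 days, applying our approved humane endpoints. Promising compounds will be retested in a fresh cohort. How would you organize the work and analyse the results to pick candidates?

If this screen missed a protective compound despite normal PBS controls, one explanation would be that dosing itself made the mice ill. For a 20 g mouse, the largest loads are 60 mg maltose, 20 mg N-acetylglucosamine and 10 mg arginine. These are generally tolerated, the acids are neutralized, and dosing ends before infection. Masking protection would require lasting illness, which is unlikely and should show in weights during the dosing week.

A false hit could instead arise if treatment coincided with cage or inoculation order, particularly as microbiota recover unevenly after antibiotics. Spreading each group across at least three cages and interleaving inoculations makes this manageable, and the fresh cohort should expose remaining accidents.

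The screen can proceed as planned. Run the 90 mice together or in balanced blocks, each containing PBS controls, and weigh them from the first dose. Express subsequent weights relative to infection day. Compare survival with PBS by log-rank tests, counting humane endpoints as events and adjusting for eight comparisons. Use weight loss before deaths begin as supporting evidence, since later averages favour survivors. Ten mice per group reveal only large effects, so advance the two or three compounds with the best concordant survival and weight benefits, and let the larger retest establish protection.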